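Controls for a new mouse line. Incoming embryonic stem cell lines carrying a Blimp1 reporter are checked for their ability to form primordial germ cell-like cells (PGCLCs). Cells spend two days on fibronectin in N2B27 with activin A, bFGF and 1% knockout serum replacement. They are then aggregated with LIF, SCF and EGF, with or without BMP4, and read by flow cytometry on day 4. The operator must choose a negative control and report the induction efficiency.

1. Check the preinduction recipe. When it contains BMP4 and a WNT agonist, some lines induce best without further BMP4, so BMP4-free aggregates cannot serve as negatives. Ours supplies only activin A and bFGF as growth factors, so that concern does not apply.
2. Keep the standard aggregate BMP4 dose, because it provides the signal that specifies these cells.
3. Use BMP4-free aggregates as the negative control, since they should form almost no PGCLCs.
4. Report the positive percentage and positive cells per aggregate, because percentage alone hides poor survival.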